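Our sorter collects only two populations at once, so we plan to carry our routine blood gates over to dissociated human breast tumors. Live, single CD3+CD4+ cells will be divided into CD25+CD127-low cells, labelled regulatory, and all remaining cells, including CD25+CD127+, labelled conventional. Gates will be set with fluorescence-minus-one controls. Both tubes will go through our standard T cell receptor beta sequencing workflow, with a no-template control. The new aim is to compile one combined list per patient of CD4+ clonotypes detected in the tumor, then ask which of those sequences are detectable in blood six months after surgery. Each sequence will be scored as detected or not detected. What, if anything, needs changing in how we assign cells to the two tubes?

The obvious concern is that blood gates lose their meaning in a tumor. Activated conventional cells can raise CD25 and lower CD127, placing them in the regulatory tube, while some regulatory cells may fall outside that gate. Fluorescence-minus-one controls define background fluorescence and cannot resolve this overlap in identity.

Whether that matters depends on the readout, which is one combined list per patient. Because the conventional gate takes all remaining cells, including CD25+CD127+ cells, every live, single CD3+CD4+ cell has a destination. Moving the boundary transfers a receptor sequence from one tube to the other, and it enters the same list either way. The same reasoning disposes of any loss of CD25 or CD127 staining during dissociation. Enzymatic damage to CD4 could exclude cells, but that concerns the parent gate, and no reassignment between the tubes would recover them.

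Splitting the sample could also affect detection. The smaller population may be sequenced more deeply per cell, and a clone may be divided between two libraries. That would distort frequencies if reads were simply pooled, but sequences are scored only as detected or not detected. Very rare clones can be missed under any division, and a more biologically accurate boundary would not systematically rescue them. Similarly, a negative blood result will mean undetected at that sampling depth, which is how the aim is worded.

Finally, carryover between a patient's two tubes is harmless once the lists are merged, and the no-template control monitors reagent contamination. The tube labels would become a problem if persisting clones were described as regulatory or conventional in origin, but the stated question makes no such claim.

Nothing needs changing in how cells are assigned. Sort with the existing gates and combine the two sequence lists as planned.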